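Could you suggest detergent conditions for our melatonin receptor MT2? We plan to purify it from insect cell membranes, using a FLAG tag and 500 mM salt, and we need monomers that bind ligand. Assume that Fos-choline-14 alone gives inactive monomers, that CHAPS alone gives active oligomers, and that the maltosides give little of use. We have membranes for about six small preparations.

Each of your two detergents supplies half of what you need, which invites a blend weighted towards the one that preserves function. But a mild detergent may preserve a membrane protein partly by leaving it incompletely dissolved, still clustered with lipid and neighbours. If so, letting it dominate a blend can bring the clusters back.

CHAPS is your mild detergent, and a generous dose could give you good binding in particles that are no use to you. With the related receptor MT1 from yeast, a four- to fivefold excess over Fos-choline-14 gives oligomers or aggregates. For MT2 in insect membranes, that is only a suspicion, so treat the MT1 amounts as starting points.

Keep Fos-choline-14 at least equal to CHAPS by weight. Extract with 0.25% Fos-choline-14 and 0.1% CHAPS, then run both affinity and size-exclusion columns in 0.1% of each, with ligand and cholesteryl hemisuccinate present. CHAPS can stay well below its critical micelle concentration of about 0.5%, because its partner provides the micelles. Check the presumed monomer fraction for binding, and confirm its particle size by negative-stain electron microscopy. If it needs adjusting, spend your remaining preparations varying CHAPS at fixed Fos-choline-14, and take the lowest concentration that preserves binding in that fraction.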